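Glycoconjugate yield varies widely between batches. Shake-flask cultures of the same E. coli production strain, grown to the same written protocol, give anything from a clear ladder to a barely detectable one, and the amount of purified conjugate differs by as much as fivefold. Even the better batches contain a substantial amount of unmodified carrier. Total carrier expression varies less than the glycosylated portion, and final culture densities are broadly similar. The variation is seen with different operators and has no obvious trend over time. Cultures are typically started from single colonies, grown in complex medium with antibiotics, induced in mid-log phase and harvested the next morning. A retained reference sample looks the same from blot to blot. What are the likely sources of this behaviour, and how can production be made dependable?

The likeliest source is variation between starting colonies. Glycan pathways and the transferase burden cells, so clones that have lost activity gain an advantage while still making carrier and resisting antibiotics. Your steady reference largely clears the blot, and similar carrier levels and densities point to glycan supply or transfer.

I would address these causes in order:

- Clones differ or deteriorate during growth. Screen six to eight fresh transformants, sequence the plasmids of a good one, and freeze single-use vials. Start every run from a vial with a short preculture, using 0.2% glucose there to repress lac or arabinose promoters. Replace ampicillin with carbenicillin if relevant.
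- Aeration and induction state vary. Fix the baffled flask type, shaker speed and fill volume at 10 to 20%. Induce within a narrow window, such as OD600 0.6 to 0.7, and specify the temperature and hours to harvest, since "next morning" allows considerable drift.
- Complex medium varies in sugar content and pH. Reserve one lot, buffer it with phosphate, use aliquoted inducer and record harvest pH.

To distinguish these quickly, grow six colonies separately alongside six flasks from one shared starter, all on the same day in the same medium. Scatter confined to the colonies implicates the clones. Scatter in both sets points to flask conditions, while two tight sets suggest a day or medium effect. Blot OD-matched samples before purification so that recovery losses don't confuse the comparison.

Keep cells from every harvest. Probing proteinase K-treated samples with glycan antibody shows whether a poor batch stopped making glycan. If it didn't, check the transferase.

Some residual unmodified carrier is normal in these systems. Once batches agree, reduce carrier induction and compare 25 with 30 °C to raise the glycosylated fraction. If even good batches are mostly unmodified and the host is K-12 with only waaL deleted, also try removing wbbH through wbbL, provided your pathway doesn't need them. These leftover O-antigen genes suppress glycosylation in some systems but not necessarily yours, so compare both hosts side by side.

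Consider the process dependable when three independent runs agree within about 20 to 30%. If they still don't, integrate the pathway or transferase into the chromosome, or move to a bioreactor with pH and oxygen control.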